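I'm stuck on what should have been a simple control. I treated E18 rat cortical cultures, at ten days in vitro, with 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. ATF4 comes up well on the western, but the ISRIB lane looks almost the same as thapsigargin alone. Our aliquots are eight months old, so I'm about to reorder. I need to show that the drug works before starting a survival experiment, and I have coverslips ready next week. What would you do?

Hold the order, because good ISRIB can give that blot. In rat cortical neurons at these doses, it can partly restore protein synthesis while leaving ATF4 induction nearly whole. The expectation of a faint band comes from cell lines. The neuronal evidence is slim, the cause is unknown, and other labs' results are mixed, so test it in your own cultures.

1. Set up vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414. This PERK inhibitor should strongly lower ATF4, showing that suppression is possible in your cells.
2. Treat HEK293 cells alongside them, using the same aliquot. If ISRIB blocks ATF4 there, your stock is good. If it fails there too, replace it.
3. Most importantly, measure translation in the neurons. At five hours, switch to methionine-free medium containing the treatments and 50 µM homopropargylglycine for 30 minutes. Fix, detect the label by click chemistry, and quantify individual MAP2-positive cells. Include a cycloheximide coverslip to define the signal without synthesis.
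4. Co-stain other coverslips for ATF4 and MAP2 at about 6 and 24 hours. Measure background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells. Expect ISRIB to lower it only slightly in neurons but to suppress it in their neighbors, a difference that lysates conceal.
5. For each readout, work out the fraction reversed: (thapsigargin − thapsigargin plus drug)/(thapsigargin − vehicle).
6. Blot for CHOP and heme oxygenase 1 to see whether the response downstream of ATF4 persists too.

If translation partly recovers while neuronal ATF4 barely moves, your ISRIB is active but selective, and you can start the survival work. Don't substitute the PERK inhibitor because its blot looks cleaner. It restores translation similarly but also removes ATF4, so it tests something different. Even if ISRIB improves survival, that alone won't show that the retained ATF4 is responsible.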